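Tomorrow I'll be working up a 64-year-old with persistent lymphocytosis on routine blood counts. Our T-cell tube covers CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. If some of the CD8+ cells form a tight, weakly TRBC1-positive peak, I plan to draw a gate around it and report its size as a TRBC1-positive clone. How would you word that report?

Hold off on calling a clone. Used alone, TRBC1 commonly gives falsely dim peaks in reactive and neoplastic blood, and dim neoplasms are more often TRBC2-restricted. Gating on the peak guarantees uniformity.

Define the population by its other markers, then restain with TRBC1 and TRBC2 together. Call restriction if one isoform exceeds 85% of at least 200 events.

If you lack TRBC2, an expert may judge clonality from a single peak spanning a distinct, independently gated population. Otherwise, write "indeterminate" and request Vβ analysis or TCR gene rearrangement testing.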